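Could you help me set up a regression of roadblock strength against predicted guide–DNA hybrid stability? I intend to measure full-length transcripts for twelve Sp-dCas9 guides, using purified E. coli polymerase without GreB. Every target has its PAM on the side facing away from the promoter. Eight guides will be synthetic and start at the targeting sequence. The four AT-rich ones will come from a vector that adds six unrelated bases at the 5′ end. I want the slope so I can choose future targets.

Make the 5′ ends uniform before fitting anything. Your polymerase enters PAM-distally, where six unpaired guide bases can increase read-through. Because only the AT-rich guides carry them, that increase could masquerade as an effect of hybrid stability. The weakening is established at a single target, so there is no general correction to subtract.

1. Order the four vector guides without their leaders.
2. Run all twelve plain guides in replicate single-round reactions, matching dCas9 occupancy and transcription time.
3. Divide each full-length yield by its no-dCas9 control, and regress those fractions on stability.
4. If you want to use the vector later, compare its guides with their plain counterparts in both orientations. A rise only in PAM-distal yield implicates the leader, though it won't reveal how the leader acts.

If your eventual aim is tighter blocking, also try a 5′ inverted repeat, the reverse complement of the first six or seven guide bases. At the characterized target, it takes read-through from about 40% to about 10%. Keep those variants out of the regression, and estimate your slope from the twelve plain guides.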